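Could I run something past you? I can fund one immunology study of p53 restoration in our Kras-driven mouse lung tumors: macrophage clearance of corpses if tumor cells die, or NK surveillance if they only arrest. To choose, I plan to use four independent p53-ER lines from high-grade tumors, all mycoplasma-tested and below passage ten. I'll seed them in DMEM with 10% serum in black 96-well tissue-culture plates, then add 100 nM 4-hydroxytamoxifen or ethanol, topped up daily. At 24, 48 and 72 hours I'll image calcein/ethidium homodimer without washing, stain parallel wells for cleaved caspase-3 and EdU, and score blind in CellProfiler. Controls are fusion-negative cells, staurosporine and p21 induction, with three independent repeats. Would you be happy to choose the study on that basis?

Your funding decision depends on what tumor cells do in the lung, so we need to follow two links: whether the assay reads their fate correctly, and whether that fate carries over to the mouse.

The first looks well covered. Imaging without washing retains loose corpses, cleaved caspase-3 supports apoptosis, and EdU shows whether survivors stop cycling. Fusion-negative cells address off-target effects of 4-hydroxytamoxifen, daily dosing guards against fading activation, and p21 shows that p53 is working. Staurosporine confirms that we can detect death, although it doesn't show that p53 would trigger it.

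The second link is weaker. Whether p53 kills or arrests depends on the survival signals and stresses a cell is already receiving. In our wells, cells have stiff plastic, abundant glucose, serum growth factors and atmospheric oxygen. In a tumor they face different matrix contacts, uneven nutrients and oxygen, and inflammatory signals. Establishing a line also selects cells that thrive in culture, even at low passage. We could therefore see clean arrest in cells that would die in the lung, or possibly the reverse, although labs have reported mixed results on whether the culture setting changes cell fate this way. Comparing with ethanol doesn't remove this problem, because the environment changes the response to p53 itself. All four lines share those conditions, so their agreement could simply repeat the same misleading answer.

Using high-grade tumors makes sense, since their strong oncogenic signaling should engage restored p53, but it doesn't preserve their surroundings. Adding more time points or lines would not close that gap either.

I would make one change before committing the money: base the choice on a small tamoxifen-versus-vehicle pilot in mice bearing the p53-restorable lung tumors. We would score cleaved caspase-3 and EdU in high-grade lesions at roughly one, three and seven days, sampling early because corpses are cleared quickly. Substantial death would favor the macrophage study, while sustained arrest with little death would favor NK surveillance. I am fairly confident that culture alone risks the wrong choice, though I cannot say which fate will dominate.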